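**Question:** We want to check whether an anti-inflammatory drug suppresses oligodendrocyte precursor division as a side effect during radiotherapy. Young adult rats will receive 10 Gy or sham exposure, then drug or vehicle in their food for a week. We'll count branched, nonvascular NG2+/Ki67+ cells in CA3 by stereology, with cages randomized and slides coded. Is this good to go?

**Best answer:** Look at how a cell gets into your count. A single lineage marker admits it, in tissue that you have changed in two ways. Markers that seem exclusive at rest can be shared after a disturbance, and the readout then follows whichever carriers respond.

People counting innate lymphoid cells in mice run into this. Their genetic label also marks T cells, enough of which slip through the exclusion step to multiply the apparent population.

For you, microglia could pad the irradiated counts. If your drug quiets their division, the total would fall, and you might report harm to precursors that were unaffected. Whether this drug does so needs measuring.

What is known is that a week after 10 Gy, rats of this age have about eightfold more dividing microglia. Such cells can stain for NG2 and keep their branches in normal-looking tissue, so your criteria won't remove them. Add Iba1 to the NG2/Ki67 stain in all four groups. Score confocal stacks at about 0.5 µm steps, requiring label around the nucleus, because NG2+ processes often touch microglia. Tally Iba1+ cells separately, and judge the side effect from the nonvascular NG2+/Iba1− dividing cells alone.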